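In expansion microscopy of at least one type of fixed cultured human cell, centrioles expand most after 7–10 minutes of separate anchoring in 0.1% methacrolein at 37 °C. Compared with that optimum, they come out about 15% smaller after 20 minutes and a third smaller after 3 hours. Three minutes is too short, leaving them about 12% smaller. This happens in a roughly eightfold, 12% dimethylacrylamide gel with urea/SDS denaturation. If you anchor for hours to be safe and then divide by the gel's expansion factor, you underestimate their size, because they expand only about fivefold.

The cause is unproven. Long treatment could overfix the proteins, or it could add anchors that crosslink the gel locally. Short anchoring makes sense either way.

1. Anchor in a separate step before gelation. Methacrolein in the gel solution allows full expansion in this gel, but gives visibly less continuous tubulin staining.
2. By default, use 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes, and time it closely. With urea/SDS denaturation, this still leaves centrioles about 12% undersized.
3. To close that gap, denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8. Extending this to 6 hours makes centrioles about 12% oversized. Whether this buffer rescues long anchoring is unproven.
4. Before keeping a longer anchoring time, compare it with 8 minutes on otherwise identically processed coverslips. Measure about 20 end-on centrioles at their distal end, or your own target of known size, and divide by each gel's expansion factor. The distal acetylated-tubulin ring is about 193 nm across by fourfold ultrastructure expansion microscopy (U-ExM). If the longer time gives the reference size, you can keep it. If it does not, use 7–10 minutes.

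If the short sample is also off, check both denaturation and the gel recipe. The Magnify protocol, whose gel has only 4% dimethylacrylamide, leaves centrioles about 40% undersized.

In the 12% gel, short anchoring with the pH 6.8 denaturation also gives near-native sizes for centriolar distal appendage rings and nuclear pores. The penalty for long methacrolein treatment, however, is established only for the centriole's tubulin ring. Distal appendage rings expand fully after 5 hours of formaldehyde/acrylamide anchoring in U-ExM, which uses a different gel and hotter denaturation. When using methacrolein on other structures, in tissue or with other fixatives, start at 7–10 minutes and confirm a known size before trusting the gel's expansion factor.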